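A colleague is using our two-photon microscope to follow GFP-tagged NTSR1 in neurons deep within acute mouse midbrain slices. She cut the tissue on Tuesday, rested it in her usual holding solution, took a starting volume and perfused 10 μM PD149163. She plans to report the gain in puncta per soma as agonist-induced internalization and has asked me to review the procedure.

I would repeat this with 1 μM SR48692, a reversible antagonist, present during recovery and holding. Cutting probably releases neurotensin, so her starting volume may show cells that have already internalized receptors, making the agonist effect look smaller. Better optics cannot correct that.

She should move each slice into drug-free ACSF only at the microscope, take the starting volume, and then add agonist. Leftover antagonist does not prevent a clear response to 10 μM PD149163. The improvement has only been judged qualitatively, so she should include ordinarily recovered slices for comparison.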